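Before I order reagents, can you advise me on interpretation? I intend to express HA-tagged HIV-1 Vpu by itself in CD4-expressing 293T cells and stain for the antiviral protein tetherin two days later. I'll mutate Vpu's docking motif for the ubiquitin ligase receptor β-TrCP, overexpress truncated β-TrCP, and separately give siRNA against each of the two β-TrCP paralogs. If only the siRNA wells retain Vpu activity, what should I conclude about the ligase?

Conclude only that tetherin antagonism requires the motif, since mutant and fragment both act there. Activity does survive siRNA in your cell type, but that cannot establish independence: in 293FT cells, knocking out both paralogs reduces it to roughly the mutant's level. Labs get differing results, so test your own line. Delete both genes, add back β-TrCP2, and compare wild type with mutant, each divided by its matching no-Vpu control. Claim ligase dependence if wild type's advantage disappears with knockout and returns with add-back.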